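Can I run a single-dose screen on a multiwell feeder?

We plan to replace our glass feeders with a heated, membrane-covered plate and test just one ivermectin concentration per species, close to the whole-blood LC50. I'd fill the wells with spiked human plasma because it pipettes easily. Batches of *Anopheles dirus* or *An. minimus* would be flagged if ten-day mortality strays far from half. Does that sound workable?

You risk flagging normal batches. In membrane feeds near the LC50, plasma lowers *An. dirus* mortality and raises *An. minimus* mortality compared with equally dosed blood. Don't count on a plate to change that. Blank wells and engorgement counts won't expose it, because both meals perform similarly on those checks, and one species' adjustment must never be used for the other.

Mix one part 100× drug solution with 99 parts fresh whole blood, avoiding thawed blood, which few will drink. Confirm your baseline on the new feeder, then screen with that meal.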